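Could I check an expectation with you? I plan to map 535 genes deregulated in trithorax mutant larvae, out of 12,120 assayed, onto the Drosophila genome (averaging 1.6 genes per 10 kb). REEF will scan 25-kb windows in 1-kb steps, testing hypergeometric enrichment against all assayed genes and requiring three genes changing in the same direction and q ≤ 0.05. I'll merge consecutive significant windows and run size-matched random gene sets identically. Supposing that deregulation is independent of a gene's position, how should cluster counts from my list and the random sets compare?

The comparison turns on whether your list is statistically any different from a random draw. Gene density could seem a concern, since an average window holds about four genes and crowded windows have more chances to contain three hits. However, the hypergeometric test conditions on the number of assayed genes in each window, and your random sets occupy the same uneven genome. Dense regions may be easier to call, making clusters look gene-rich, but this affects both equally. The same holds for overlapping windows and merging.

From the larva's side, minutes spent warming, drying or waiting during collection can induce stress genes, and a delayed mutant may be at a different point in its ecdysone response. Both can shift neighbouring genes together, such as heat-shock or glue genes. That could matter when attributing real clusters to trithorax, but it is position-dependent deregulation, which your supposition excludes.

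Your list should therefore give about the same number of clusters as the random sets, falling within their spread. Only 4.4% of genes are deregulated, so three or more hits among four genes has a probability of roughly 0.0003 before requiring a shared direction. After correction, I would expect few clusters in either case, quite possibly none. Draw the random sets from the 12,120 assayed genes and preserve your numbers of up- and downregulated genes. A count well above that distribution would be evidence against positional independence.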